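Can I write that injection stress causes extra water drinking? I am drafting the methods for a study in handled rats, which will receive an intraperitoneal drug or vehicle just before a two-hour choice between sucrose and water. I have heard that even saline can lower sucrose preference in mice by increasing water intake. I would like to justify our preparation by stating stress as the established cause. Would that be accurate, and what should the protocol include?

No, stress is the likely explanation, so write "probably through stress." You can state the effect itself plainly. In handled, single-housed male C57BL/6JRj mice, an unfamiliar 10 mL/kg injection immediately before a two-hour, dark-phase choice between 10% sucrose and water raises water intake while sucrose intake changes little. Preference falls as a result, and handling practice does not prevent it. For rats, that is a reason to check.

Begin with three or four stable sessions without injections. Measure the two fluids separately, subtract drip from bottles on an empty cage, and watch for corrected volumes below zero. Then, on a single day, inject half the rats with vehicle and leave the rest alone. If injection does not raise water intake, extended habituation is probably unnecessary.

If it does, allow about two weeks for preparation and give vehicle immediately before sessions on consecutive days, continuing until the drug day. In the mice, water returns to baseline on this schedule. Don't call it optimal, because improvement during daily injections that follow alternate-day ones could simply reflect accumulated experience.

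Judge readiness from water intake on injected days. Neither steady sucrose drinking nor a normal rest day shows that an animal has adjusted. Three consecutive sessions within the uninjected range is a useful rule of thumb, and you should continue if water stays high.

Take the last vehicle sessions as your baseline and run a vehicle group alongside the drug group. Analyze both volumes before calculating 100 × sucrose / (sucrose + water), since a lower percentage with unchanged sucrose intake does not establish reduced reward. If water rises in all groups, habituate further and retest.

For your draft, use this sentence: "Because unfamiliar injections increase water intake during short sucrose tests in male mice, probably through stress, we will check for this response in our rats before testing the drug."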